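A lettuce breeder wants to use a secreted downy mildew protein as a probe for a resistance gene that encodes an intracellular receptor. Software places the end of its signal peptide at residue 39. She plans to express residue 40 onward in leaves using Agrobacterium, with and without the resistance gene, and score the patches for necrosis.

Necrosis arises when the expressed protein accumulates inside cells and retains the features its receptor detects.

1. Why might her patches stay green despite a true match? Such a long prediction may overshoot, and losing a few necessary residues can abolish recognition.

2. Would the uncut protein settle it? It might respond strongly, but some effectors fail with their signal peptide attached.

3. What should she build? She should clone the complete coding sequence and test it beside deletions of 20, 26, 32 and 39 residues, each given a start codon. Any reproducible, receptor-dependent necrosis supports recognition.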